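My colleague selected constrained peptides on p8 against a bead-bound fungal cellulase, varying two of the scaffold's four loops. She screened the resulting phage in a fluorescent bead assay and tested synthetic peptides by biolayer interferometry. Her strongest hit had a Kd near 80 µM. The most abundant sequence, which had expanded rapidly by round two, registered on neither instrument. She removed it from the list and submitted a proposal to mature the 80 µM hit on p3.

I would restore the abundant sequence as a provisional second parent. Bead fluorescence and interferometry have detection limits just as ELISA and SPR do. When the best hit is barely measurable, a somewhat weaker one can fail both tests yet win repeated multivalent selections, and it may have more room to improve.

She should titrate that phage and see whether her confirmed peptide inhibits it. Inhibition would suggest overlapping sites, although failure would not exclude binding elsewhere. She should also make individual NNK substitutions at all non-cysteine positions, pan the pool about twice, and compare residue frequencies before and after. If bare beads yield the same recovery and preferences, she can discard the clone. This control matters because growth artifacts occur and the success rate of such rescues is unknown.

The move to p3 is premature, since monovalent display can lose weak binders. She should first randomize the two untouched loops separately on p8, preserving the selected loops. She can then transfer about ten improved clones and continue with those exceeding twice background in p3 ELISA.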